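A missing library after subtractive hybridization looks like too little annealing. However, this method for enriching sample-specific sequences has two annealing steps, and an overlong first one exhausts the single strands that must pair in the second.

Likewise, a polymer that softens too readily may contain too much crosslinker. Surplus 1,3-diaminopropane probably closes into rings on acetoacetate groups, occupying attachment sites without connecting any chains. By different routes, both procedures overshoot an optimum.

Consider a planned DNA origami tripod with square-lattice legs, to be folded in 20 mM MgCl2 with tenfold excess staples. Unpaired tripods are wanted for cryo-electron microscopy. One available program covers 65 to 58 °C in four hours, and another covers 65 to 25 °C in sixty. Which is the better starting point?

The sixty hours correspond to the prolonged hybridization and the spare linker. Most would pass after folding, while tripods probably associate, leaving fewer isolated particles than the effort promises.

Start with the first. Elaborate origami can fold in 1–4 hours, and additional warm time appears chiefly to yield aggregates. Use 15 minutes at 67 °C, then 30 minutes per degree from 65 to 58 °C, and chill promptly to 4 °C. Because some designs fold lower, locate the tripod's own window by following light scattering during half-hour, one-degree cooling steps. Retain only the steps with strong rises, hold each until it levels off, and check the product by gel and imaging.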